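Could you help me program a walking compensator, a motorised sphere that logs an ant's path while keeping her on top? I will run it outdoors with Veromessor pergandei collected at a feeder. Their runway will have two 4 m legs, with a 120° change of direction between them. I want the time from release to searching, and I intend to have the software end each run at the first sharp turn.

Disable the automatic stop, because it could remove the data you need. On open ground, after right-angled routes with 2–3 m legs, this species turns early onto roughly the inner leg's bearing and scatters only after turning again. Your sphere and geometry differ, so treat that as a reason to check.

Log past the second turn, allowing more than five minutes for your longer route. Reconstruct paths in compass coordinates, split them at turns exceeding 60° over at least 20 cm, and measure headings from each split. Test the post-turn headings with Rayleigh's Z = nr², using ant count n and mean resultant length r. If they cluster, compare the mean's 95% confidence interval with the leg, bend and release bearings, quoting its width.

To claim retracing, run about 15 nestmates each from straight, 90° and 120° routes, keeping the sphere at one site. Headings should follow the inner leg, since an unchanging turn angle would not support the claim.

Assign search times afterwards, at the onset of scatter or a return towards release.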